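"This peptide binds weakly," a hurried reader might conclude from a tidy magnetic resonance fit. Yet such fits usually make the free and bound protein lose signal at one rate. When the complex actually loses it faster, the calculation settles on too little complex and understates the affinity.

Neutron measurements of finely mixed oil and water have a related weakness. The standard model allows a single blurred boundary between the liquids. With sugar-based detergents it can overstate the boundary area, probably because their bulky heads add a layer for which it has no term.

Each analysis makes an adjustable quantity pay for a rigid assumption.

**Exercise**

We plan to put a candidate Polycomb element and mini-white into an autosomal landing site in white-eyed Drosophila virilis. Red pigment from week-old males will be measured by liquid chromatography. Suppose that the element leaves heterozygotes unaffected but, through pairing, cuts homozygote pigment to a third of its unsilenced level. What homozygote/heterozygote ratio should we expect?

**Solution**

The tempting answer, two-thirds, slips in a relationship that was never given: two unsilenced copies make twice the pigment. That is our equivalent of the shared rate or the single boundary, and inferred silencing, like affinity or area, bears its error. If the unsilenced rise were ninefold, our line would rise threefold, and we would wrongly declare the element inactive.

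The ratio therefore cannot be predicted yet. In D. melanogaster, mini-white alone can far outstrip a doubling, by an amount that depends on the site. The same is plausible, though unconfirmed, in virilis.

To find out, insert the otherwise identical empty reporter at the same site and assay both zygosities of both lines, matched for age and sex. Calculate:

Score = (test heterozygote/test homozygote) ÷ (control heterozygote/control homozygote).

The supposed element should score about 3, even if its homozygotes are darker than its heterozygotes.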